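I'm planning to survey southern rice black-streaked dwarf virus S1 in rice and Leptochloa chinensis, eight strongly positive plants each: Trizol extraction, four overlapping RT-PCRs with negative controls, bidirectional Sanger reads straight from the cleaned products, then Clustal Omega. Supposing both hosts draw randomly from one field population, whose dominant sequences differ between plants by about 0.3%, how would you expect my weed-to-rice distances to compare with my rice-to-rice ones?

Let's start with the scale. S1 is about 4.5 kb, so 0.3% means roughly 13 or 14 differences between the dominant sequences of two plants. If both hosts draw at random from the same population, the host tells you nothing about which variant a plant received. A weed-rice pair and a rice-rice pair are each just two draws from one pool, with the same expected distance.

With so few differences, I'd ask whether PCR errors could add enough to matter. Individual product molecules will certainly carry some, but you're sequencing the whole cleaned product, so each peak reflects a huge number of molecules. Strongly positive plants should supply thousands of starting templates or more. Even an error made during reverse transcription or the first cycle would then sit in a tiny fraction of the product, far below the roughly 15 to 20% needed for a noticeable secondary peak. To change a base call, you would need to start from just a few templates or sequence individual clones, and neither applies. Your reads should give each plant's true dominant sequence, with the two directions resolving doubtful calls.

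That leaves ordinary sampling scatter. You'll have 28 rice-to-rice pairs and 64 weed-to-rice pairs, but they come from only sixteen plants, so one slightly divergent isolate will raise several distances together. The two means needn't match exactly, and either could be the larger. On a tree, I'd expect the weed sequences to be scattered among the rice ones, often with a rice isolate as their nearest neighbour.

So your weed-to-rice distances should be essentially the same as your rice-to-rice ones, both averaging about 0.3%, or 99.7% identity, with broadly overlapping ranges.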